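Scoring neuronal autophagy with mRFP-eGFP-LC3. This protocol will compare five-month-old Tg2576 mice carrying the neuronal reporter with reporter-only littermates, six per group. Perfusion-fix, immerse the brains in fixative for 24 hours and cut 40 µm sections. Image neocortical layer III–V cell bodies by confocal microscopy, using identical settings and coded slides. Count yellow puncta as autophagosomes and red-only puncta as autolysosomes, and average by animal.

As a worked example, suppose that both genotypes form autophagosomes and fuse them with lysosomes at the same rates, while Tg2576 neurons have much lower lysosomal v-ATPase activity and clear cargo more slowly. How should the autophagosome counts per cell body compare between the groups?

The scored autophagosome count will be higher in Tg2576 neurons, although the true number of autophagosomes should be about the same in both groups.

Equal formation and fusion rates give equal pools of unfused autophagosomes. The reporter, however, turns red-only when eGFP is quenched by acid and then denatured or degraded, and fusion alone does not achieve that. With much lower v-ATPase activity, many autolysosomes keep their green signal and are scored as autophagosomes. Slow clearance makes them accumulate, raising the yellow count further and lowering the red-only fraction.

Fixation collapses pH gradients, so could it erase the difference? It can restore fluorescence to intact, reversibly quenched eGFP in both groups, but it cannot restore digested protein. Control lysosomes will have destroyed more of their eGFP, so the excess of yellow in Tg2576 should remain.

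Add a far-red stain for a lysosomal marker such as cathepsin D. Count yellow puncta lacking the marker as autophagosomes, and score yellow puncta carrying it separately as autolysosomes with impaired acidification or degradation.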